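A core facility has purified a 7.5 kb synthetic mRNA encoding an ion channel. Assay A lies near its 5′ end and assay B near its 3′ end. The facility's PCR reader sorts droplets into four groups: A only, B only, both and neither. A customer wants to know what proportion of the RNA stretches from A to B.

Let droplets receive A-only, B-only and linked molecules independently, with means a, b and c. Simply counting double positives overstates c, because separate fragments can coincide. Poisson loading gives:

P(no A) = exp[−(a + c)]

P(no B) = exp[−(b + c)]

P(neither) = exp[−(a + b + c)]

Therefore c = ln{P(neither)/[P(no A) × P(no B)]}, and the intact share of B-bearing molecules is c/[−ln P(no B)].

Now suppose only a fraction e of intact RNAs delivers both signals to one droplet. The formula returns ec, so copying failures are indistinguishable from breaks. The chemistry must keep e high.

Here, that favors one-step RT-ddPCR, which encloses RNA before copying and can nearly equal electrophoresis at about 9 kb. Copying beforehand with hexamers or oligo(dT) can forfeit half the linkage or more at such lengths. For overlapping cellular transcripts, bulk copying with SuperScript IV and one gene-specific 3′ primer maintains continuity over almost 3 kb.

Neither workflow guarantees e near 1, and differences between labs remain unexplained. Check yours by measuring RNA whose integrity is already known.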